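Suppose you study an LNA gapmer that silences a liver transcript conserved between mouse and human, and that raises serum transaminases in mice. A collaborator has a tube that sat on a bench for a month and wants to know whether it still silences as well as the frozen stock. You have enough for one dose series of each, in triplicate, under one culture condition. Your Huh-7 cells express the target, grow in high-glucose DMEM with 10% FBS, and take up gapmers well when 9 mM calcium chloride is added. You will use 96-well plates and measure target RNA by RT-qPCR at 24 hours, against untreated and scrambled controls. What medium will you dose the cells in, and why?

The comparison is between two tubes of the same gapmer, with target RNA at 24 hours as the readout and only one culture condition available. I therefore need dependable uptake and a response that would shift if the bench tube had lost active material. These Huh-7 cells express the target and already take up gapmers well with added calcium, whereas unassisted uptake would probably be weak after just a day.

The raised transaminases make me pause, because dying cells could distort the RNA measurement. However, liver injury in mice doesn't imply substantial death in a hepatoma culture within 24 hours. Replacing glucose with galactose might reveal a mitochondrial liability, but my collaborator is asking about silencing, and RNase H cleavage should work perfectly well in high glucose.

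Serum contains nucleases and proteins that bind oligonucleotides. Still, LNA ends and the usual phosphorothioate backbone should protect the gapmer over this interval, and both samples will encounter the same proteins. Removing serum would disturb a delivery method that works. Calcium can form fine particles with the phosphate in DMEM, but these probably contribute to uptake, so I see no reason to avoid them.

Could assisted delivery conceal deterioration? Calcium cannot repair a cleaved oligonucleotide, so a loss of active molecules should still move the curve toward higher doses. I would miss that shift if every dose gave maximal knockdown, which makes the dose range important. Evaporation could also have concentrated the bench sample, although I would expect little from a capped tube.

I will dose in the usual high-glucose DMEM with 10% FBS and 9 mM added calcium chloride, including for the untreated and scrambled controls. My two precautions are to run both series on one plate from a single batch of medium, and to space the doses from little silencing through to the plateau. I am confident this is the right medium for detecting a meaningful loss of potency, though one triplicate series may not resolve a small one.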